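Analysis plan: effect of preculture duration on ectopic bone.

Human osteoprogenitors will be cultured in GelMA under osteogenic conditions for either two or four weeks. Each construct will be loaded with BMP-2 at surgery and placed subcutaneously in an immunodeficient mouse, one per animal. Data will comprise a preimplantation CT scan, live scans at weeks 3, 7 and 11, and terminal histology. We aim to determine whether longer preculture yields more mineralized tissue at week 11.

The primary comparison will be made at week 11, as scheduled. An endpoint within three weeks would be needed if these gels were implanted without an osteoinductive factor, because their mineral can then resorb after about week 5. Here every construct receives BMP-2 at implantation, so bone is expected to form and persist, and a late endpoint suits the question.

1. Mice will be randomly allocated to the two preculture groups, with surgery dates balanced between groups. The mouse will be the experimental unit, and analysts will work from coded files.

2. All scans will use the same voltage, voxel size and reconstruction settings. A hydroxyapatite phantom will be used to convert attenuation to mineral density.

3. A region will be drawn around each implant, excluding the host skeleton. One threshold, fixed before unblinding, will be applied to every scan.

4. Mineral content will be calculated as mineralized volume multiplied by mean mineral density. Change from baseline will also be reported, since the groups may begin with different amounts.

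5. Week 11 content will be compared by Welch's t-test, and the difference will be reported with its 95% confidence interval. Values will be log-transformed if they are positive and strongly skewed.

6. The scans at weeks 3, 7 and 11 will enter a secondary mixed model with group, time and their interaction as fixed effects and mouse as a random effect. Implants with no detectable mineral will be retained as zeros, and any lost animals will be reported with reasons.

7. Explants will be sectioned to confirm mineral and assess trabecular bone and marrow. Host cells may contribute to the tissue, so any claim of human origin will require human-specific staining.

Greater mineral content at week 11, supported by histology, will be read as greater yield of mineralized tissue under that preculture condition.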